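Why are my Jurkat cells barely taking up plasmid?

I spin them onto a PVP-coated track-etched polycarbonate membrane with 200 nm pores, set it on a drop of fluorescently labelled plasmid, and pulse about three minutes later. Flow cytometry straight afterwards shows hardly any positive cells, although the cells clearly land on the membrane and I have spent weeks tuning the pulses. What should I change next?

Best answer: Change the surface. Spinning brings cells to the pores, but a tight seal probably needs rapid adhesion too. With only minutes of contact, bare or PVP-coated polycarbonate can deliver almost nothing, and fibronectin may not help. Add about 12 nm of alumina by atomic layer deposition at 90 °C, which can improve delivery dramatically. The evidence comes from INS-1 beta cells, so check it in Jurkats: run coated and current membranes side by side with identical pulses and your three-minute delay, then measure the label immediately.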